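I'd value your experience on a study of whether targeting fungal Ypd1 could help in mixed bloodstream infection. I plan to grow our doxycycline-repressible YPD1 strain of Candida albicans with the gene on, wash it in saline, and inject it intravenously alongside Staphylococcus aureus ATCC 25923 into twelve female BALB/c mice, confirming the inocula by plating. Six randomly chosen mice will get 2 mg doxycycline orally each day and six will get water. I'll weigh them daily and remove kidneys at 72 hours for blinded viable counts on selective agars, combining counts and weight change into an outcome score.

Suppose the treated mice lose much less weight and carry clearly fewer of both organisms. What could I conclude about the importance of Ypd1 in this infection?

Doxycycline reaches both organisms, and S. aureus ATCC 25923 is a tetracycline-susceptible reference strain. A daily 2 mg is roughly 100 mg/kg, ample for antibacterial treatment. Bacterial counts should therefore fall whatever happens to YPD1. Because the two organisms worsen each other's infection, suppressing the bacterium could also reduce weight loss and fungal burden. This effect could be large enough to explain the whole result, and a combined score would obscure it further.

Doxycycline also has anti-inflammatory and iron-binding effects on host and fungus, but these are probably much smaller. Nor can repression be assumed to kill the fungus: C. albicans survives Ypd1 loss, with activated Hog1 and increased filamentation.

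The result would show that doxycycline helps these mice, most likely by treating the staphylococcal infection, and would establish nothing about Ypd1. To isolate the gene's contribution, repeat the co-infection with a matched, non-repressible Candida strain, with and without doxycycline, and test whether the drug's effect differs between fungal strains. Include Candida-only groups, since the antibiotic may largely remove the mixed infection, confirm repression in the kidneys, and analyse weight and each organism's counts separately.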